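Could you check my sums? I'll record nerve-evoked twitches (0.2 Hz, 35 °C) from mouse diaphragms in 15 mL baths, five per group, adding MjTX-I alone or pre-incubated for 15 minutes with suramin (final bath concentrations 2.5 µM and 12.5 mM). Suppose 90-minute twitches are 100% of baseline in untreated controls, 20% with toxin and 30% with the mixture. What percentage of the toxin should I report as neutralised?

The toxin removes 80 percentage points of twitch and the mixture removes 70, so the arithmetic gives (30 − 20)/(100 − 20) = 12.5% protection. Calling this neutralisation assumes that suramin itself leaves twitches unchanged, which untreated controls cannot show.

At 12.5 mM, suramin is in 5,000-fold molar excess, so essentially all of it enters the bath free. As the hexasodium salt, that is roughly 270 mg per bath and 75 mM extra sodium, with a highly charged anion likely to lower free calcium. Suramin also affects neuromuscular transmission at submillimolar concentrations. A substantial direct effect is therefore likely, most plausibly depression. If suramin alone reduced twitches to 30%, the same result could conceal complete neutralisation, whereas even modest potentiation could account for the apparent rescue.

No percentage neutralised can be reported from these groups. First check whether 12.5 µM, a fivefold excess, was intended. Then add a matched suramin-only group, preferably at a concentration that leaves twitches intact, and compare the mixture against it. As it stands, the result is only 30% versus 20% of baseline at 90 minutes. Even with that control, report the percentage of twitch depression prevented, since blockade need not be proportional to the amount of active toxin.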